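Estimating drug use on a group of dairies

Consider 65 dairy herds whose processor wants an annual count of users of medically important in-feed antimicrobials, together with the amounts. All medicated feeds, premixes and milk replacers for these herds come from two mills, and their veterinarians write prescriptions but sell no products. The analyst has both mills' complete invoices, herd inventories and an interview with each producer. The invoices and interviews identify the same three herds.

Matching invoices and interviews can mislead where veterinarians sell premixes directly, because those sales bypass the mill and producers may not mention them. Here the veterinarians sell nothing, and every product passes through two mills whose records are complete. The invoices cover the supply, so the usual calculation is appropriate and there are no clinic sales to pursue.

Begin by listing each medicated delivery with its herd, date, active ingredient, concentration and weight. Mark the medically important drugs and count each purchasing herd once. Confirm the list against the interviews. In this case the result is three of 65 herds, or about 5%.

Next, convert each delivery to grams of drug by multiplying kilograms of feed by the concentration in mg/kg and dividing by 1000. Thus 500 kg at 200 mg/kg contains 100 g. If a quantity is unstated, as it may be in an interview, multiply the number of animals by treatment days and daily intake. Suitable daily defaults are 2% of body weight for total dry matter, 2 kg for calf feed, and 15 g of milk replacer powder per kilogram of body weight.

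Check the inputs to any such estimate. The duration should be the days of feeding, which can be much shorter than a prescription's validity. Establish whether a head count refers to animals on hand or animals raised over the year, and ask the producer for anything missing. Prorate amounts that straddle the reporting period, add them up and divide by cow-years.

Finally, compare invoice and interview amounts with Lin's concordance coefficient and Bland–Altman plots. Examine medically important drugs on their own, since ionophores usually make up most of the total. With only three users, those agreement statistics will be imprecise.

Report three herds and the calculated rate, with the ordinary qualification that invoices measure what was purchased and not necessarily what was eaten.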